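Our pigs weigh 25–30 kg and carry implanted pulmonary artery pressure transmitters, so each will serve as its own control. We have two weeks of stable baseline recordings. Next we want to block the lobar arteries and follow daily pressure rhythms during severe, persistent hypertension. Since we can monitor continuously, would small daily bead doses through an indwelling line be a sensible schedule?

Beads settle peripherally and usually undershoot, however you record pressure. For persistent lobar plugs, use only 15 cm lengths of size 0 silk, saline-flushed one at a time through a pulmonary artery sheath. Give 15–30 at each of three weekly catheterizations (left, right, left), keeping the right cranial branch open. End successive sessions once mean pressure passes 40, 45 and 50 mmHg, or immediately with declining output, total occlusion or a systemic mean under 60. Anticipate some deaths. Support is sparse, so check that your transmitters read around 50 a month afterward.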